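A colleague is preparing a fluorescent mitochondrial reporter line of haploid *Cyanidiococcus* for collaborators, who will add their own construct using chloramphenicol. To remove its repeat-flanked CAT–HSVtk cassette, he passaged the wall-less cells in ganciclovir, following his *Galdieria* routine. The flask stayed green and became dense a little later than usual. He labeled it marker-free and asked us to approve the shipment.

Hold the shipment, because that flask probably consists mostly of cassette carriers that would overrun the collaborators' selection. Ganciclovir's effectiveness in *Galdieria* does not extend to *Cyanidiococcus*, where it merely slows growth a little.

He should repeat the step without chloramphenicol, using floxuridine (5-FdU) at 10 µg/mL. Expect most cells to die within a week and recombinants to emerge around week three. These conditions come from a single background, so he should confirm that wild type survives the same treatment. Send only an isolated, chloramphenicol-sensitive clone whose excision is verified by PCR.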